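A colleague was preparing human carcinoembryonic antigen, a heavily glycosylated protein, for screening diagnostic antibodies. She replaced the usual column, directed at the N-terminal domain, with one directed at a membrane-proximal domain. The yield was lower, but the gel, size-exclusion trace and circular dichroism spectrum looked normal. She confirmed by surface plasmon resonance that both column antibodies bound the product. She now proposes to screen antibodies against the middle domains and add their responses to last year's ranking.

Compare the two purifications across all the epitope groups before merging any rankings. Each column may retain its own subset of glycoforms, and those molecules can also differ in the middle domains. Normal folding and binding by the two column antibodies cannot exclude this. The lower yield is a reason to look.

Divide one harvest among the old column, the new column and a less selective purification, then apply the same size exclusion. Capture equal amounts on the sensor and test representatives of each epitope group. Do not use a middle-domain antibody to correct for loading.

Examine response levels as well as off-rates. From Fab titrations, calculate occupancy as (maximum Fab response / captured antigen response) × (antigen mass / Fab mass). Follow up differences with site-specific glycan mass spectrometry, and rank all candidates on one preparation that retains the required epitopes.

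This concern is extrapolated from HIV-1 Env, so its size here is unknown. If the preparations agree within assay variation, the rankings can be combined.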